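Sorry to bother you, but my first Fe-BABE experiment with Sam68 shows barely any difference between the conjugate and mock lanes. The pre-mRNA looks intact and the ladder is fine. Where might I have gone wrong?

My first suspect is too little active Fe-BABE on the protein, though a first attempt leaves a few possibilities open. I'd consider them in this order:

- Conjugation may have failed because DTT or mercaptoethanol consumed the reagent. Desalt into thiol-free buffer near pH 8, label immediately with about a tenfold excess for an hour at 37 °C, then remove free reagent.
- The radical chemistry may be weak. Use freshly prepared ascorbate and peroxide, starting around 5 mM each, and keep glycerol below about 0.5%, since it scavenges radicals.
- The conjugate may not be binding. Compare it with unlabelled Sam68 by gel shift in your cleavage buffer. Raise the concentration if both bind poorly, or move the cysteine if only the conjugate does.
- The tether may be too far from the RNA, since cleavage reaches only about 10 to 20 Å. Try another exposed position beside the KH domain's binding surface.

Start with the gel shift and a free Fe-EDTA reaction containing the same amount of protein storage buffer. Free Fe-EDTA should cut all along the RNA, so a blank lane implicates the reagents or buffer. If both tests work, check labelling by intact mass or loss of free thiols before making new mutants. On a long pre-mRNA, also make sure your gel or primer actually covers the binding site.

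If everything checks out, try 9% nuclear extract with 1 mM ATP and 20 mM creatine phosphate, starting near 1 µM conjugate and 0.1 µM RNA. Despite its scavengers, dilute extract can make cuts clearer, probably because its proteins cover weak sites. It may not help Sam68, so compare with and without extract, each against its own mock.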